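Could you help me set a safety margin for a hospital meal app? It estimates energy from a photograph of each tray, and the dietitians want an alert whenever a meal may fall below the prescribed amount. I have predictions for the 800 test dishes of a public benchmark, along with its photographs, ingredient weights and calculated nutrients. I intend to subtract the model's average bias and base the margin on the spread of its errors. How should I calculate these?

Both numbers depend on the benchmark's reference values, so audit those first, even though they are official. An ingredient weight entered far too high makes a sensible prediction look like a huge underestimate. If k of n references are too high by E, mean absolute error (MAE) rises by about kE/n, and the error standard deviation grows from s to about sqrt(s² + kE²/n). Mistakes in under 1% of dishes could make your margin several times too wide. They would also lead you to adjust every meal upward for a false bias.

1. Put the predictions aside. For each split, tabulate the quartiles, standard deviation and extremes of mass and every nutrient. Look for impossible servings, remembering that skew is normal.
2. Compare every ingredient weight with its usual portion, and check that the ingredients add up to the stated totals. A believable dish mass can conceal an oil entry that inflates the energy.
3. Open the photographs of flagged dishes. Correct a weight only on independent evidence, such as a clear decimal slip, and then recompute mass and all nutrients. Keep real large portions, exclude irreparable records from the corrected version, and log each decision.
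4. Score identical predictions against both versions. With d as prediction minus reference, bias is mean(d), MAE is mean(|d|), and the Bland–Altman limits are mean(d) ± 1.96 × SD(d). Percentage error is 100 × MAE / mean(reference), using each version's own mean.
5. Check the Bland–Altman plots for isolated points that still control the limits. Investigate them, but never remove a dish just because the model missed it.
6. Report both evaluations, with the numbers corrected and excluded. If the audit finds nothing, one is enough.

Take your provisional offset from the corrected mean(d) and your margin from the corrected 1.96 × SD(d), then confirm them on weighed hospital trays. Keep the original scores for comparison with published models.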